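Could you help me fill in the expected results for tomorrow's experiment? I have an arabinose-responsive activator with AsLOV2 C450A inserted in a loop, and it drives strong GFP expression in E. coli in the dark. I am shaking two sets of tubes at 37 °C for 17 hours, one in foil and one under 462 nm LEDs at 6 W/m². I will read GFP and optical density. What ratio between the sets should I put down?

Hours of modest blue light can switch AsLOV2 C450A hybrids off. The missing cysteine suggests a ratio of one, but the flavin can probably still be photoreduced, giving a lit-like shape without the adduct. Count on protection only against brief handling light.

Your dose is 6 W/m² × 61,200 seconds, or about 370 kJ/m², enough for switching even with shaking. Put down roughly tenfold or more for foil-wrapped over illuminated GFP/OD. That size is a first estimate borrowed from the heat response, so measure it, confirming that both sets stay at 37 °C.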